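Timing membrane bulges on antibiotic-treated bacteria is meant to reveal how soon they burst. I learned today that gentle flow detaches some, which stop growing and linger, probably explaining part of their longer survival under perfusion. An object can come loose during a measurement and still be scored as attached.

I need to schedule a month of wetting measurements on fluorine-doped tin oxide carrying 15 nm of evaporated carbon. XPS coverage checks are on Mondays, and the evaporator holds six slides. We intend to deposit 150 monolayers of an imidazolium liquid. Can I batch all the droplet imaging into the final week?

That calendar assumes an attachment will outlast contact with liquid. Weak ones can fail unnoticed, so the data get the wrong label. My carbon could come loose as the bulges do, though without any perfusion, and I would credit carbon with the oxide's droplet shapes.

Ionic liquids open 20 nm carbon on indium tin oxide by roughly 100–200 monolayers, depending on the liquid, even after XPS shows full coverage. For my support that is only a suspicion, so imaging must start in week one. I'll run 25, 50, 100, 150 and 200 monolayers, then use SEM to look between droplets for oxide grains and withdrawn carbon. I'll book the remaining depositions only at doses the coating survives.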